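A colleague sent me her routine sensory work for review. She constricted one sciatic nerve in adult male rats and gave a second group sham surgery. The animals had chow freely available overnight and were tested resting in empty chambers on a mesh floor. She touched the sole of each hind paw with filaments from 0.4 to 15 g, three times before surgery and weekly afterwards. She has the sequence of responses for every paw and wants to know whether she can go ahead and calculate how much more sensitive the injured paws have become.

She can go ahead, because her filaments suit this test.

A series ending at 15 g fails when rats are tested on the chin while rearing to eat from the tester's fingers. Thresholds then average about 16–32 g, and the set has to reach 40 g. In that setting the uninjured side's threshold can also climb after surgery, imitating hypersensitivity on the injured side. Her rats were resting without food while she touched their paws from below, so she needs no feeding training, fasting or heavier filaments.

The usual procedure applies:

1. Let each rat settle until it stops exploring, and keep the tester unaware of its group.
2. Use 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g filaments, beginning at 2 g.
3. Press perpendicular to the middle of the sole until the filament bends, and hold it for a few seconds. Count sharp withdrawal, shaking or licking as positive. Repeat the trial if the rat simply walks away.
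4. Choose the next weaker filament after a positive and the next stronger after a negative. Collect six responses, counting from the two that first straddle the threshold.
5. Calculate the threshold in grams as 10^(X + kδ). X is log10 of the last force in grams, δ is the mean log step, about 0.22 for this set, and k comes from Dixon's table for the response pattern.
6. Assign 15 g to any paw that never responds, and report how often that happens.
7. Average each paw's three baselines on the log scale, then compare its postoperative change with the change in shams, treating the rat as the experimental unit.

Her existing records contain what she needs for the calculation. If injured paws fall below their baselines by more than sham paws do, she should report mechanical hypersensitivity.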